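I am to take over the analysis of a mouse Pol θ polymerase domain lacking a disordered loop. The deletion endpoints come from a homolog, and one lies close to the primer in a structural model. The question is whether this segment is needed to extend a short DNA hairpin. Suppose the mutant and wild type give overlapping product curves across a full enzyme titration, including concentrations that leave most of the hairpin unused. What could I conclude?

My first thought is that copied endpoints can take out more than a loop. In the polymerase domain of a fish Pol θ, a borrowed deletion cripples hairpin extension by removing one arginine at the primer-contacting hinge, even though the loop body is dispensable. If I had lost activity and the cut included a contact or conserved edge residue, I would want an interior deletion and a one-residue add-back before blaming the body.

But these curves would overlap. There would be no defect to divide between hinge and body. Whatever the deletion removed, the enzyme would be managing this reaction without it, and extra constructs would not change that answer. The plain deletion is enough, so I need only the usual checks.

First, I will confirm the construct's identity and check on a protein gel that the preparation is clean and of the expected size. I need to be sure that the activity belongs to the mutant.

Second, I will check that both protein concentrations were measured in the same way, and that hairpin, nucleotide, magnesium, temperature and reaction time were matched. The lane without enzyme should show no extension.

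Third, I will calculate the extended fraction in each lane as product signal divided by product plus remaining hairpin, after subtracting background. I will plot it against enzyme concentration and compare independent repeats. The points with plenty of hairpin left matter most, because unequal enzymes can look alike once both have exhausted their substrate.

Finally, I will keep the wording to what was measured. An endpoint assay could miss a modest change in rate or processivity, and it does not answer questions about lesion bypass or end joining.

If the overlap holds through those checks, I will report that the segment is dispensable in this hairpin assay and order no further mutants.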